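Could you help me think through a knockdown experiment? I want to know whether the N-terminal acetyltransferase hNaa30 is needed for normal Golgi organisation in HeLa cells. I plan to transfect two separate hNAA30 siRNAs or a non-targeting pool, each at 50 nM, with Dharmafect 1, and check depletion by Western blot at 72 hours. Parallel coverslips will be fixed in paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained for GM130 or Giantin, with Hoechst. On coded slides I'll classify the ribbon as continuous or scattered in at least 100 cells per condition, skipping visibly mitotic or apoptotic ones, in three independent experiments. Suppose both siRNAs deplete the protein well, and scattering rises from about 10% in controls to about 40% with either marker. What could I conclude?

Two separate siRNAs giving the same phenotype make an off-target effect unlikely, and the non-targeting pool accounts for the transfection itself. Seeing the change with both GM130 and Giantin indicates that the organelle has reorganised, rather than one protein having moved. With coded scoring, a rise from 10% to 40% across three experiments is also well beyond counting noise.

The alternative worth weighing is cell death, since losing hNaa30 can trigger p53-dependent apoptosis and caspases break up the Golgi. Could dying cells that still look healthy explain your result? They would have to make up about a third of the cells that would otherwise have intact ribbons. Caspase-driven Golgi breakdown occurs close in time to rounding and chromatin condensation, roughly within an hour or two, and you are excluding cells with those signs. Keeping a third of the population in that brief window at 72 hours would mean a culture that was collapsing, with widespread detachment and condensed nuclei that you could hardly miss. A few early apoptotic cells may slip through, but they would not plausibly supply 30 percentage points.

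You could conclude that hNaa30 is needed to maintain normal Golgi ribbon organisation in HeLa cells, with depletion raising the frequency of scattering about fourfold. Which substrate is involved, and whether the effect requires acetyltransferase activity, would be the next questions.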